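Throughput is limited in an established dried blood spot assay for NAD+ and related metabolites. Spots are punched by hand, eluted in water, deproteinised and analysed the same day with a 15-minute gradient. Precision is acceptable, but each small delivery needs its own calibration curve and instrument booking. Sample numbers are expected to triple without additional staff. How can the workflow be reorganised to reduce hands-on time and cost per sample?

Stop analysing each delivery on arrival, and bank samples for full 96-well batches. One curve and booking then cover about 75 samples, which should be your largest saving.

- Establish a holding point first. NAD+ can decline on cards, so I'd elute and deproteinise on arrival, with labelled internal standards and two volumes of acetonitrile, and store extracts at -80 °C. Don't bank the water eluates to deproteinise later, because their NAD+ can double even at -20 °C, probably through surviving enzymes, and -80 °C may not prevent it. Compare fresh and stored aliquots over your longest wait, looking for gains as well as losses and checking nicotinamide and any reduced forms separately.
- Test frozen cards alongside them, sealed with desiccant. If they hold equally well, freeze deliveries and batch the preparation too, which saves more labour.
- Punch straight into plates, scan sample barcodes, and use multichannel pipettes and a filter plate. Keep the water step short, cold and consistently timed, since enzymes can become active again.
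- Freeze single-use calibrators and QCs in bulk, and automate integration so that you review mainly flagged peaks.
- Keep the gradient initially. A full plate takes 24 largely unattended hours, so shorten it only if instrument charges or availability still limit you.

Before switching, compare 20 to 30 samples by both workflows, looking for agreement within about 15%, and confirm 24-hour autosampler stability. If storage fails for a key metabolite, coordinate deliveries onto one or two fixed days a week. A semi-automated puncher is the next purchase if punching remains the bottleneck.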